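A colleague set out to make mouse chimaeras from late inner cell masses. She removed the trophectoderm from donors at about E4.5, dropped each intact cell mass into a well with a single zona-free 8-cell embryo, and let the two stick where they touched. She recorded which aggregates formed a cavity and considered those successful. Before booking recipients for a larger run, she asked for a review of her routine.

The step to change is letting the pair stick wherever they touch. A late inner cell mass has primitive endoderm on one side and epiblast on the other, and the endoderm must be the side that meets the host. If it points outward, it remains on the surface and takes the place of trophectoderm, which the donor cannot make. Such aggregates still cavitate and can implant, yet they do not reach term, so her score counts failures as successes.

She should use donors with a live endoderm reporter, such as Pdgfra-H2B-GFP. With both partners held apart in M2 containing 300 µg/ml phytohaemagglutinin, she should turn the fluorescent face towards the blastomeres and push until they adhere. After an M2 rinse, each pair goes into KSOM under oil, where she should confirm that it has not rolled.

Before booking recipients, she should culture a pilot batch for 48 hours and stain for CDX2. A good embryo has unbroken trophectoderm around all donor cells and no endoderm reporter on its surface.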